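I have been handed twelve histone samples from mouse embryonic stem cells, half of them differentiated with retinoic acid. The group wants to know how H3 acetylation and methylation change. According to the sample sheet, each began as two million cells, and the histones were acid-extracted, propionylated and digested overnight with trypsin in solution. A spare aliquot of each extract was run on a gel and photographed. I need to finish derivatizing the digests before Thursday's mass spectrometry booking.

What remains is to cap the new peptide N-termini with phenyl isocyanate (PIC), so I need to choose the conditions. The standard dose leaves some peptides unlabeled when they have been extracted from gel pieces. For those I would use a 5% stock for 90 minutes.

Did these peptides ever pass through a gel? Only the spare aliquots did. My tubes contain clean in-solution digests, and I have no evidence that they need stronger treatment. I will use the ordinary 1% stock for 60 minutes.

1. I will concentrate a working portion of each digest to below 3 µl and make it up to 9 µl with water. Adding 1 µl of 1 M triethylammonium bicarbonate should give pH 8.5. I will keep formic acid out, since it impairs labeling.
2. PIC is toxic by inhalation, so I will work in the fume hood, mixing 1 µl with 99 µl of acetonitrile just before use.
3. Each tube gets 3 µl, followed by an hour at 37 °C. That works out to 92 × 1 × 3 ÷ 13, or about 21 mM PIC.
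4. I will add 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile and desalt.
5. The capped peptides are more hydrophobic, so my starting gradient will be 10–45% B over 50 minutes, where B is 80% acetonitrile with 0.1% formic acid.

For routine quality control, I will make N-terminal PIC (+119.0371 Da) variable in the search, which keeps any failures visible. For several abundant peptides, I will calculate labeled area over labeled plus unlabeled area. That is only a comparative index, because the forms ionize differently. If a tube looks poor, I will check its pH and the reagent's freshness first. Otherwise I can go straight on to comparing the differentiated and undifferentiated cells.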